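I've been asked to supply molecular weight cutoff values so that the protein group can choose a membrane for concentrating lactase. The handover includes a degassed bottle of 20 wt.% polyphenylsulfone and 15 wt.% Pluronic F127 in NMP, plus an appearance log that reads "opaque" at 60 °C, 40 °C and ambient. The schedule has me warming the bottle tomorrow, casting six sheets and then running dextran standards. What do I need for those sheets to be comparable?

A log like this arises because the blend demixes when heated, and this recipe remains two-phase from 20 °C until the solvent boils. Warming won't help, and my cutoffs could reflect uneven dope. I'll remix it gently, chill it sealed at about −16 °C, and let it come back unaided to room temperature. That should leave it clear and metastable, with demixing slow enough for me to cast promptly on unheated glass. Neither hold time nor working time is established, so I'll try overnight and watch a spare sample for returning haze.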